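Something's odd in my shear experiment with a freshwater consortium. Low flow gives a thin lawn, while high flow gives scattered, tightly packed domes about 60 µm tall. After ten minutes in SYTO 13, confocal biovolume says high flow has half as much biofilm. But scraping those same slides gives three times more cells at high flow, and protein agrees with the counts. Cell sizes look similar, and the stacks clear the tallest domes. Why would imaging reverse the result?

My best bet is that the confocal is missing the insides of the domes. Counts and protein agree, so I'd trust those for now. Ten minutes may stain a thin lawn fully, but in a packed dome, even one only 60 µm tall, the outer cells and matrix can bind the dye before it reaches the core. Scattering can also dim the deeper layers, and thresholding then discards them.

Look at side views through a few large domes, since projections can hide dark cores. A bright shell around a dark core, with the edges still bright near the glass, suggests poor penetration. Steady fading with distance from the objective suggests optical loss. Then follow one dome at 10, 30 and 60 minutes in a generous volume of about 5 µM dye, keeping settings fixed, and try a higher concentration if needed. If it fills in, stain both treatments for the time at which the signal levels off, and recheck against your counts. For optical loss, use a water immersion objective and increase laser power with depth.

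If the domes are bright throughout, check sampling, since a few fields can easily miss scattered domes. A tile scan across the area you scrape will settle that. Tighter packing also puts more cells into each unit of thresholded volume.

If cores stay dark, fix and cryosection a sample, then stain the sections to see whether the domes are full or truly hollow. Meanwhile, report biovolume as a lower bound, alongside a value with the dome outlines filled slice by slice, which may include real voids.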